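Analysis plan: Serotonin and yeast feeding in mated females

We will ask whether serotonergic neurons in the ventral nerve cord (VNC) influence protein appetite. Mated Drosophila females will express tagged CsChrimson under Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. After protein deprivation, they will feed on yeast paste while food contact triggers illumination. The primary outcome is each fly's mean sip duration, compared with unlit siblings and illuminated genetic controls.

Any effect will be assigned to VNC, lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons together, because this genotype can retain expression in both brain clusters. The SEL cells appear sugar-responsive by position, although their relevance to yeast feeding is uncertain. We will count tagged, serotonin-positive cells in both clusters in several females of the tested genotype and name every labeled group in our conclusion. We will claim a VNC origin only if the effect persists after brain expression has been removed and imaging has verified its absence.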